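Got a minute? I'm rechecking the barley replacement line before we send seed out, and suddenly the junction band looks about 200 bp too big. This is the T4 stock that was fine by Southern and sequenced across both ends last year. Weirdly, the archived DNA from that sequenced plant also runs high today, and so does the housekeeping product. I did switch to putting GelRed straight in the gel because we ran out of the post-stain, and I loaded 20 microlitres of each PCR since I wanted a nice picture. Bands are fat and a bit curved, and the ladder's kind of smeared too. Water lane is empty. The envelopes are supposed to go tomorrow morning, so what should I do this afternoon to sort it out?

This is almost certainly the gel, and your line is very likely fine. GelRed in the agarose slows DNA and distorts bands when lanes are heavily loaded, which fits the fat, curved bands and smeared ladder. The archived DNA and housekeeping product both running high show that the shift isn't specific to this seed stock.

Rerun the leftover PCRs on a fresh gel with fresh buffer, using 1.5% agarose for products around a kilobase or smaller and 1% for larger ones. Load 1 to 2 microlitres, aiming for roughly 20 to 50 ng per band, with a fivefold dilution alongside. Cut the ladder to a third or so of your usual amount, and run at about 5 V/cm. Put the T4 and archived products side by side, and add a lane with the two mixed. If you used up the reactions, start new ones now, including the archived DNA and a water control.

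Better still, if you have any GelRed stock left, it works as a post-stain too. Run a gel without dye, then soak it for about 30 minutes in 3x GelRed, which is 15 microlitres of 10,000x stock in 50 mL of water. That removes the dye's effect on migration altogether, so it's the version I'd choose, and the bath can be reused if you keep it dark.

You should see the bands sharpen and return to their expected sizes. The deciding comparison is with the archived product, since you've already sequenced that plant. If the two run together and the mixed lane gives one sharp band, send the seed, even if the ladder is still slightly off. In that case, just check that you're reading the right ladder chart and used the usual primer pair. I'd only hold the envelopes and sequence the product if the T4 band is clearly different from the archived one on a lightly loaded gel. There's no need to repeat the Southern.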